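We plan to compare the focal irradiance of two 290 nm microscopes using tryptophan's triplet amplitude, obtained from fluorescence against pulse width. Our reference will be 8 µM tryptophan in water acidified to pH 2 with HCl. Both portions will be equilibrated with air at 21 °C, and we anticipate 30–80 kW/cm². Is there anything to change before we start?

Unequal oxygen quenching would be most people's first thought, but equilibrating both portions with air at one temperature settles that. The weakness is that your reference may answer to light in two ways at once. An amplitude makes a poor yardstick when a second response pulls against it over the same interval.

Triplet formation darkens tryptophan within a few microseconds. In acid without buffer, the fluorescence also increases over 0.5–10 µs, probably because illumination slowly shifts it into a brighter protonation state. Both microscopes would seem weaker than they are, and the error need not cancel between different irradiances.

Make the reference in 40 mM HEPES instead, weighing 0.477 g for 50 mL and bringing it to pH 2 before topping up. Even so far from its familiar range, HEPES leaves the increase negligible, evidently because protons then exchange much faster. On each microscope at full power, test several concentrations from 0 to 40 mM. Compare amplitudes once further buffer no longer alters the curve.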